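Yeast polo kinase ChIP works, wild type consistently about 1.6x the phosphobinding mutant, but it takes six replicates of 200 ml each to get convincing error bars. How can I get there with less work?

Check your allele first. If it changes only the phosphate pincer (H641A/K643M in Cdc5), it can keep half or more of its signal at cohesin sites, which would explain 1.6x. Disrupt the peptide-binding cleft with W517F/V518A/L530A, which nearly abolishes recruitment there. It cannot support growth, so keep a repressible wild-type copy, shut off in G1, and check protein levels. For other sites or species, compare both alleles.

If the cultures are asynchronous, arrest them in mitosis, when polo is abundant (for budding yeast, 15 µg/ml nocodazole for about two hours). Include an untagged strain: if the mutant is already near that floor, background is compressing your ratio, so try magnetic beads and stiffer washes.

To cut scatter, grow and process wild type and mutant side by side, normalise each target's percent input to an unbound locus, and analyse log ratios paired by day. You can try this on your existing data. If the unbound locus is noisy, spike in a fixed amount of tagged chromatin from another yeast species.

Then pilot 50 ml cultures with tightly timed fixation, freezing pellets to process together. Three or four pairs may suffice.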